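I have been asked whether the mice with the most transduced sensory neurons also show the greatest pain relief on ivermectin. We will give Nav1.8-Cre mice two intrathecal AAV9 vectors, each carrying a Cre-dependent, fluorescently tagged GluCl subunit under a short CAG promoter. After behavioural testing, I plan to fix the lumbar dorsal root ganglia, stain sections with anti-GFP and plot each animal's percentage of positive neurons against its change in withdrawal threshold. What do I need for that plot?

I should compare my staining with uninjected ganglia before plotting anything, and save adjacent sections RNase-free. These vectors give weak tag staining in fixed sections even when the channels work, for reasons still unsettled, so my horizontal axis could mostly reflect where I draw the threshold. RNAscope for tag mRNA gives countable signal, though it isn't proven more accurate. If stained neurons separate clearly, I'll keep the antibody. Otherwise I'll use the eGFP probe, count neurons above the negative-control probe's mean plus two standard deviations, and measure leak in injected Cre-negative mice.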